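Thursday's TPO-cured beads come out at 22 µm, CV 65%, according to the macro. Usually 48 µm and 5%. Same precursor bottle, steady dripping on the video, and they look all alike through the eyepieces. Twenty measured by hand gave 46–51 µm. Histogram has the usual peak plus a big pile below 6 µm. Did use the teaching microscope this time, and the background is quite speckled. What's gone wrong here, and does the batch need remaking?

The macro is almost certainly counting background speckles as beads, and the batch doesn't need remaking. Steady dripping, the usual histogram peak and hand measurements of 46–51 µm all say the beads are normal. The pile below 6 µm is dragging the mean down and inflating the CV.

You can probably rescue the result from the images you already have:

1. Overlay the detected outlines on one original image. Outlines on background specks confirm the problem. Look also for bead rims broken into fragments, which different lighting can cause.

2. Set a minimum diameter of about 15 µm, well clear of the real peak. In ImageJ, Analyze Particles takes an area, so enter about 175 µm² on a calibrated image. Exclude objects touching the edges and start with a minimum circularity of 0.7.

3. If the outlines are ragged, apply a median filter of about two pixels, reset the threshold and fill holes. Use watershed if beads touch.

4. Rerun and compare with your hand measurements. You should get about 48 µm and a CV near 5%. Apply the same size cutoff to an earlier good batch to check that its result holds, and record the cutoff with your data.

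The speckles most likely come from dust on the teaching microscope or a dirty slide, exaggerated by a closed condenser iris. To find out, move the stage while watching the camera image. Specks that stay put are in the optics or camera, while those that move are on the slide or in the sample. If they appear only with the sample and not with clean suspending liquid, you may have some debris or real fines, which you can remove by letting the beads settle and decanting a couple of times.

Should the images still not segment cleanly, photograph another aliquot on your usual microscope, or measure about 100 beads by hand and report that.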